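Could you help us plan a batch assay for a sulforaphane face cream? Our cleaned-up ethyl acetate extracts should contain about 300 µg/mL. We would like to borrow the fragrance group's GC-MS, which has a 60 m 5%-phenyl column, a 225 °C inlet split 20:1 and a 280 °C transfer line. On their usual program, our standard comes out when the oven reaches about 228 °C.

Elution at 228 °C from a 60 m column is what concerns me. Minutes of travel at high temperature can convert much of your analyte to 3-butenyl isothiocyanate (3-BITC). Leave the inlet and transfer line alone, as exposure there is brief and cooling them would not address this.

First, acquire a full scan of pure standard on the fragrance program. Inspect the complete m/z 113 trace for a broad rise preceding sulforaphane, and confirm that its spectrum is 3-BITC. The normal early 3-BITC peak can be tiny despite heavy column loss.

Second, insert a 150 °C plateau lasting until sulforaphane has cleared, followed by a 280 °C bakeout. Fourteen minutes is the starting point for 30 m, so expect to need considerably longer.

Third, with the rise gone, check that 3-BITC makes up less than 1% of the two compounds' summed areas.

Finally, calibrate around 300 µg/mL using 2,6-dimethylphenyl isothiocyanate as internal standard. These settings have not been validated for creams, so check spike recovery before releasing batches.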